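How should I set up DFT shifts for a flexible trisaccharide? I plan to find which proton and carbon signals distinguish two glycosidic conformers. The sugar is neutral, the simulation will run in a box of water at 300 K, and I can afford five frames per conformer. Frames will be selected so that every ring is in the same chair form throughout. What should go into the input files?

Best answer: Most people would worry about ring flips masquerading as linkage effects, but your selection of chairs deals with that.

I would look instead at how few frames you have, given that each records something besides the thing you are comparing. An experiment averages over a fast-moving background, while a snapshot catches one arbitrary instant of it. With a handful of snapshots, that variation can swamp the difference between groups. A simpler model that is wrong by the same amount in both groups preserves the difference.

Your moving background is the water around the hydroxyls. Include it, and you may decide that hardly any signal reports on the linkage when several do. In disordered peptides, first-shell waters can erase most of the separation at this sample size. Results differ between labs, though, and for a sugar this is only a suspicion.

Start with continuum solvent alone, accepting poorer absolute shifts for exchangeable protons. Relax each frame within a frozen water shell, remove the shell, and calculate GIAO shieldings in COSMO at ε = 78.4. For every nucleus, divide the gap between conformer means by the pooled standard deviation, and look for values above 3.29. Don't preselect by atom type, which is unhelpful in peptides, and try an empirical predictor if you have one that responds to sugar geometry. Then repeat the linkage region with waters within 4 Å retained. If the spread grows while the gaps stay similar, leave the waters out.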